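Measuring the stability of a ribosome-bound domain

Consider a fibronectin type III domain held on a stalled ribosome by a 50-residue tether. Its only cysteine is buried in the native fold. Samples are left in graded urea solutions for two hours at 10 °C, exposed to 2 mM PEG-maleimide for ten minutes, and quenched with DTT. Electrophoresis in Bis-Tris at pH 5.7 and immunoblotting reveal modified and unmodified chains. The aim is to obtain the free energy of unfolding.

Band identity must be settled before densitometry. Although SDS usually makes a protein's earlier treatment irrelevant, a chain joined to tRNA may travel farther if it has been held at intermediate urea concentrations. The lowered band is easily misread as a fragment, a released chain or an unfolded form, and a measurement at constant height can miss it.

Prepare a parallel titration without PEG-maleimide. After incubation, remove the tRNA from a portion of each sample with RNase A, and load both portions. Uniform migration of the digests, at the position of free protein, attributes the displacement to the tRNA. Remaining differences suggest partial digestion, proteolysis or uneven running. Because the behaviour has been described in a single protein system, its magnitude and any reversal at high urea must be found locally.

Next, outline the bands in each lane individually and compute the modified share, f, from exposures in the linear range. Fit f = a + bK/(1 + K), where K = exp[m([urea] − C)/RT], a is the baseline, b the amplitude and C the midpoint. Take m from the isolated domain, assuming it is unchanged, and exclude points above about 3 M unless ribosome integrity is verified. The free energy equals mC.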